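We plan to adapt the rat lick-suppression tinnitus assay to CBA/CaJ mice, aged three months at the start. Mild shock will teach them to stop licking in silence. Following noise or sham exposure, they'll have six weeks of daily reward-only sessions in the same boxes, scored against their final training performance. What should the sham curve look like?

Age-related deafness is the familiar worry in mice, but this strain hears well at these ages. Look instead at your reference, which is collected with a deterrent that later vanishes. Across species, behavior held back by a deterrent tends to reappear once the animal finds it gone.

I would therefore expect the sham curve to rise, mimicking tinnitus and inflating your positives. In rats, unshocked shams overshoot their baseline cutoff. For mice this is a suspicion, and I can't say how quickly it would happen.

Rats stay stable, with tinnitus-like licking still detectable, when the same mild, intermittent shock continues after exposure. Start from that design. Find each mouse's lowest effective current rather than borrowing a rat value, spare the first two seconds of silence, and shock at most half of silent licks, capped at ten per session. Pilot shams with and without continued shock, plus exposed mice with it. If the method transfers, shocked shams should stay flat while some exposed mice remain above cutoff.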